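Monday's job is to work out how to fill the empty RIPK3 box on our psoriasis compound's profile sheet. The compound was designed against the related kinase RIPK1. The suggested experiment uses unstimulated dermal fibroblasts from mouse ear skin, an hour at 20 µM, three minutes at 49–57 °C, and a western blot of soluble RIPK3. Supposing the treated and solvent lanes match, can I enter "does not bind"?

I would be entering a verdict that this experiment also hands to a known binder. GSK′872, the standard RIPK3 inhibitor, binds the purified kinase domain, yet at 20 µM it gives no detectable heat shift on blots from these resting fibroblasts. Perhaps binding hardly steadies the protein in cells, or perhaps blots are too coarse. Neither explanation would rescue my conclusion.

So I need to order mouse RIPK3 kinase domain. I will put 10 µg in each 25 µl well with the unfolding dye SYPRO Orange. Our compound goes in at 30 µM and successive threefold dilutions, while control wells get solvent or 30 µM GSK′872. I will read melting temperatures over 25–80 °C, climbing one degree a minute.

I also want functional confirmation. ADP-Glo measures the ADP a kinase makes, and I can run it for four hours with 10 nM enzyme and 10 µM ATP, taking 1 µM GSK′872 as complete inhibition.

If only GSK′872 registers in the two assays, my entry will be "probably does not bind the kinase domain, tested outside cells."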